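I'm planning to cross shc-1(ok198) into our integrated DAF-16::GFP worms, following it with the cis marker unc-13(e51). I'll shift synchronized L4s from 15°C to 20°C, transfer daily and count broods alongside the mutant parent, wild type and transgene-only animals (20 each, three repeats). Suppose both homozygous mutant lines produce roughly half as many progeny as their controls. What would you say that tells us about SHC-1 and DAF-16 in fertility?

At first glance, the same halving in both backgrounds suggests that SHC-1 supports fertility regardless of extra DAF-16. But what else do the two mutant lines share? An unknown linked mutation or an oddity of ok198 is possible, though nothing here points to one, and it would have to have a large effect on brood size.

There is a known linked mutation, though. If you're following ok198 with unc-13(e51) in cis, I take it the mutant parent carries both, and so will the homozygotes you pick. Neither control does. Those animals are nearly paralysed, with severely impaired neurotransmitter release that affects feeding and egg laying. That pushes progeny counts down and could plausibly account for much of a twofold drop. Repeats would just reproduce it. If the parent you're counting is actually unmarked ok198, its deficit would implicate shc-1, but the transgenic comparison would remain confounded.

I'd remove the marker by recombination, or start from unmarked ok198, and follow the deletion by PCR. Alternatively, add unc-13(e51) controls with and without the transgene. If a deficit survives, rescue with wild-type shc-1 would tie it to the gene, and an equal proportional drop would suggest that extra DAF-16 doesn't modify it. Testing whether DAF-16 is required would take a daf-16 null.

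As planned, the result tells you that the shc-1 unc-13 chromosome halves broods in both backgrounds. It can't yet assign that loss to SHC-1 or establish its relationship to DAF-16.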